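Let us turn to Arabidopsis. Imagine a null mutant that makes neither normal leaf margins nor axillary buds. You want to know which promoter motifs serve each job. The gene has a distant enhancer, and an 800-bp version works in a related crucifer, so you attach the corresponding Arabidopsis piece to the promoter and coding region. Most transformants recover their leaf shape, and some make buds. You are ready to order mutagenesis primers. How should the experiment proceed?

Look again at those buds. Only some plants make them, so your construct may be only just adequate for that job. Remove a motif that helps a little, and buds could vanish altogether. You would call the motif essential when your trimming of the enhancer had created the dependence.

So first make another construct with several kilobases of native sequence around the core. Success in a relative does not excuse you from this. For each length, divide the transformants with normal leaves by the total scored, then do the same for buds. Put your mutations into the version nearest wild type on both counts. Should one mutation remove both traits, try a longer fragment, and edit the native motif before declaring it indispensable.

Lotus NIN is the example to remember. There you want about 5 kb around the cytokinin-element core, since 1 kb makes an infection motif look necessary for building nodules too. That size rests on a single locus in hairy roots, so your own comparison must decide it for Arabidopsis.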